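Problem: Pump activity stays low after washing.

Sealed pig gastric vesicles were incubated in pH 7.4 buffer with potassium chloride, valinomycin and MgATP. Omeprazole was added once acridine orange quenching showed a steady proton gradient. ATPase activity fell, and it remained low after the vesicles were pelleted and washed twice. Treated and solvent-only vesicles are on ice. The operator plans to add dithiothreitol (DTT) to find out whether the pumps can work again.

A hasty report would call these pumps permanently damaged, but washing cannot remove a drug held by a disulfide. The planned DTT treatment is the right next step.

DTT rescue can fail when omeprazole meets a protein at neutral pH without ever passing through acid. Cysteine may then form a reduction-resistant adduct, probably at benzimidazole carbon 2. Here, only the outside buffer was neutral. The vesicles had already pumped their interiors acidic, so the drug was activated there, and the usual disulfide is expected.

1. Divide both the treated and the solvent-only vesicles into two portions.
2. Add 5 mM DTT to one portion of each, and buffer to the other.
3. Assay ATPase activity after 15 minutes, and again at intervals until it levels off.
4. Express each treated sample's activity per milligram of protein as a percentage of its matching solvent control.

Read a rise above the washed, inhibited level as cleavage of the drug's disulfide link to the pump. If recovery is sluggish, prepare fresh DTT and allow more time.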